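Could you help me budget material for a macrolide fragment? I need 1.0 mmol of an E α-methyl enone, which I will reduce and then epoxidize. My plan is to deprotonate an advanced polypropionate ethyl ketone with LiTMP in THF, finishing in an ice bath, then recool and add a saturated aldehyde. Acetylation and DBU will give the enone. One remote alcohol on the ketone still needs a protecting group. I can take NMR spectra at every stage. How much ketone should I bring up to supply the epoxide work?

Budget about 1.7 mmol plus material for two small pilots, and drop the ice bath. With this class of ketone and your reagents, enolizing above −30 °C leaves roughly a quarter of the enone as Z, even after DBU. Epoxidation carries alkene geometry into the product, so that portion cannot supply your target. Warming only to −50 °C gives excellent E selectivity. The size of the loss is approximate, since examples are few.

1. Protect the remote alcohol as a silyl ether. An acetate or carbonate there leads to degradation in the aldol step.
2. With a probe in the solution, add 2 equivalents of LiTMP dropwise to the ketone in THF at −78 °C. Stir for 30 minutes, then warm to −50 °C for 20 minutes.
3. Return to −78 °C and add 1.5 equivalents of aldehyde dropwise. After 2 hours, quench with aqueous bicarbonate, chromatograph and pool the diastereomers.
4. Treat with 4 equivalents of acetic anhydride and 5 of DMAP in THF at 0 °C for 30 minutes. Quench with pH 7 buffer and purify.
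5. Stir overnight at room temperature with 35 equivalents of DBU in THF. Quench with pH 7 buffer and purify.

Pilot this beside a run whose only difference is enolization above −30 °C, and read both E/Z ratios by crude NMR after elimination. Two clean E products mean temperature matters little over that range. Two similar mixtures call for a look at the substrate and elimination, though −50 °C could itself be too warm. More Z in the warm run means every batch must stay cold.

The budget assumes about 60% overall, a small-scale figure that you should revise from your pilot. Don't count on recooling or extra DBU to recover an overwarmed batch, as neither is an established repair. Commit the main supply once the cold pilot shows clean E.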